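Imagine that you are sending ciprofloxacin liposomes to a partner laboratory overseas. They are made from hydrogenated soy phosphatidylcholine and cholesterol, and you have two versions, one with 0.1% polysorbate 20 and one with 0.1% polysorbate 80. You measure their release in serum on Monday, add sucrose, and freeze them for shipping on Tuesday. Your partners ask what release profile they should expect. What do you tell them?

Monday's curves no longer apply. Expect the polysorbate 80 version to clump, sugar notwithstanding. Polysorbate 20 comes through freezing, as does Brij 30, but what either mostly buys you is drug spilled at the start. The rest crystallizes inside and emerges about half as fast as from unfrozen vesicles.

We have little replication behind this, so thaw spare vials and reject any with clumps. Measure percent free drug at zero and thirty minutes beside an unfrozen sample. Then send your partners two numbers: the burst, R0, and the subsequent release, 100 × (R30 − R0)/(100 − R0).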